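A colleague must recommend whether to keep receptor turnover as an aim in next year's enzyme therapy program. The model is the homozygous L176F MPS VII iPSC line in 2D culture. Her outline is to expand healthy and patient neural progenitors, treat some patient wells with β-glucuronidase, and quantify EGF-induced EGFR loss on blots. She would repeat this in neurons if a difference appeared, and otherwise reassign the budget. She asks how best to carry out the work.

A quick negative from this outline would cancel an aim that has both a real defect and a working correction. The progenitors will look normal, so the neuron experiment would never begin. Even in neurons, EGFR would decline normally with or without treatment.

What fails in these neurons is ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR). Healthy neurons lose over half their CAR, whereas the patient's keep theirs for lack of β-glucuronidase activity. Supplying the enzyme brings the response close to healthy. I recommend these revisions.

1. Commit to neurons from the outset, in healthy, untreated patient and treated patient groups. Adding CAR to the progenitor stage would not save the plan, because those cells lose it normally too.
2. Measure CAR beside EGFR in every group. Trigger CAR with canine adenovirus type 2 fiber knob and EGFR with EGF, and include mock-stimulated wells.
3. Borrow the progenitor protocol for a first run. Apply each ligand at 200 ng/mL, hold at 4°C for 15 minutes, and replace with fresh 37°C medium.
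4. Prepare lysates at 0, 0.5 and 2 hours for CAR, and at 0, 0.5, 4 and 24 hours for EGFR. Express loading-corrected bands relative to mock wells, and shift the schedule if healthy neurons lack a clear decline.
5. Before describing the aim as lysosomal digestion, add surface labeling and a lysosomal inhibitor control, since failed uptake would also preserve CAR.
6. If the proposal will discuss cell stage, compare progenitors and neurons together under matched conditions. Differentiation may explain their difference, but medium, culture age and cell mix vary as well.

Write the recommendation in terms of the two receptors measured. Hold the budget until the neuronal blots are in, and retain the aim if they confirm CAR persistence that enzyme reverses.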